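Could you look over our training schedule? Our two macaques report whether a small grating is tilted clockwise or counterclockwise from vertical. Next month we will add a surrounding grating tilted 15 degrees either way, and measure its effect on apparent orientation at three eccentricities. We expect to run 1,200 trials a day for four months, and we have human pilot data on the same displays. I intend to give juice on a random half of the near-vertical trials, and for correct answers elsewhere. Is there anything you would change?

I would change the juice rule. Outside your random zone, the surround still pushes errors mostly one way, so a monkey earns more by adopting an opposing criterion for each surround. Your measured illusion could shrink substantially within a few dozen sessions. Always or never paying inside the zone leaves the same incentive. Score answers against each animal's estimated perceptual vertical instead.

1. Get stable, unbiased performance without a surround, and keep those trials interleaved. A single curve cannot distinguish perception from response preference.

2. Fit all conditions together: Pr(clockwise) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is tilt, Φ the cumulative normal, λ the lapse rate, S_c sensory noise, D a shared decision bias, and P_c the perceptual shift, fixed at zero without a surround.

3. Build Gaussian priors for P_c from your human data, allowing unequal magnitudes for opposite surrounds. Give D a zero-centered Gaussian and S_c gamma priors. Flat priors would leave rewards erratic for hundreds of trials.

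4. Begin each day with boundaries at the prior means. After every stimulus condition has appeared, update the posterior on each trial.

5. Most importantly, pay for "clockwise" above the posterior mean of P_c and "counterclockwise" below it. Leave D out, so response habits remain costly. Center your tilts on each boundary where possible.

6. Overnight, refit the priors hierarchically, regressing P_c on eccentricity and including daily variation in their widths.

Before starting, confirm that your code recovers known shifts from simulated reward learners, even with priors two standard deviations off. Later, regress each day's final estimate minus a time-independent model's prediction on session number. Drift toward smaller shifts suggests compensation.

This assumes unbiased perception without the surround, a shared D, and estimation that outruns criterion learning. Animal evidence is limited, and existing compensation would pass for perception, so use it from the first surround session.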